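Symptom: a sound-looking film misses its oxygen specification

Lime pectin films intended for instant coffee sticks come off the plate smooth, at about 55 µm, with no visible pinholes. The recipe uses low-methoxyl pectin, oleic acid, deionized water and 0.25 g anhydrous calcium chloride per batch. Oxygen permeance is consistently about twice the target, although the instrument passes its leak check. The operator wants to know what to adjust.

**Likely cause.** The crosslinker may be making the mixture too acidic. With calcium chloride, the pH settles around pectin's pKa of 3.5, and only about half the carboxyl groups can form ionic bridges. Check the pH of a cooled sample. If it is already near 5, expect little from the following remedy.

**Remedy.** Resist adding extra chloride, which preserves the acidity and may crack the film. Substitute 0.42 g anhydrous calcium propionate or 0.40 g calcium acetate monohydrate, either of which keeps the moles of calcium unchanged. These salts raise the pH to about 4.4–4.8 and generally lower oxygen permeance, most likely by freeing more binding sites.

Add the dissolved salt slowly with brisk agitation, stir at 75 °C for 30 minutes, cool and recheck the pH. The liquid will be thicker and may need a 1.2 mm blade gap. Dry it at 40 °C for 18 hours.

**Confirmation.** Success varies among labs. Test several old and new films at service humidity, and adopt the change only if permeance times thickness falls.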